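To a microbiologist, equal colour extracted from two stained biofilms would suggest equal staining. However, a treated film can cling to more of its dye during ethanol extraction, concealing a real increase.

Unequal recovery can invent a difference too. A crab's hormone-storing organs turn fragile around the molt, so dissection easily loses the small regions richest in one hormone. That looks like release, especially as a widely distributed control peptide holds steady. Both comparisons fail because the groups surrender different shares of their contents.

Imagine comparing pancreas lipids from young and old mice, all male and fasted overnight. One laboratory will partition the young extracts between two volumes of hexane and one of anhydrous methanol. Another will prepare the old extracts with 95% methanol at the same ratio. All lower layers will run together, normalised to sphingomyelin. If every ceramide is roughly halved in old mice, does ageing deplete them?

Our groups also get different preparations. The hexane holds what we miss, as the biofilm and the torn tissue did, and sphingomyelin, like the control peptide, stays steady regardless. We could credit ageing with the work of a solvent.

Indeed, water alone produces this pattern. In this partition, going from anhydrous methanol to 5% water cuts ceramide signal by more than half, with no evident chain-length trend. Even 2% costs about a quarter. No conclusion about age follows.

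Have both laboratories use 2 mL of hexane and 1 mL of accurately prepared methanol with 2% water, which removes most triglycerides and cholesteryl esters while sparing phospholipids and hexosylceramides. Mix the ages within batches, and normalise ceramides to a deuterated ceramide added before extraction.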